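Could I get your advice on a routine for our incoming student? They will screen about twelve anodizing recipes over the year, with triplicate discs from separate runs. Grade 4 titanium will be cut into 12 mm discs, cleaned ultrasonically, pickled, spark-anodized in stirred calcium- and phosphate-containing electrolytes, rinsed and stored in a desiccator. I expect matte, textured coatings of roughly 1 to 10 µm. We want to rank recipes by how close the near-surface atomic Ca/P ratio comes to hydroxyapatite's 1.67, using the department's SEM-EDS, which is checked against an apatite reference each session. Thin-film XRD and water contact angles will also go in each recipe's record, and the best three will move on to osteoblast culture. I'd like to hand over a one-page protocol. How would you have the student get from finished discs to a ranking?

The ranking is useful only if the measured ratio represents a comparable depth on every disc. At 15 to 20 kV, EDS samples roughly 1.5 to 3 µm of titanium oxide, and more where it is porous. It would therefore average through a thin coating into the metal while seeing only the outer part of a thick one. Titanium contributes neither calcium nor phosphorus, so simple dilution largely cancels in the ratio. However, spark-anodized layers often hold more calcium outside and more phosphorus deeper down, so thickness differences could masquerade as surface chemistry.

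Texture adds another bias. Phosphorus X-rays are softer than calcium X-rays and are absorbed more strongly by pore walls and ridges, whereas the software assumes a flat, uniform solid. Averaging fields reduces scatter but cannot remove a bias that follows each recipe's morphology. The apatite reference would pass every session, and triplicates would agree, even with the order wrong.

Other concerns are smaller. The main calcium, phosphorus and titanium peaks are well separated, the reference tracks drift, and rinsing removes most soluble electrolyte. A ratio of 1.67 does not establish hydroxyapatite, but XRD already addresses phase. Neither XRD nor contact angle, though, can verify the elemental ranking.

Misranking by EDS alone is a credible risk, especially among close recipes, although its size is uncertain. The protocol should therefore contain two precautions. Both follow from asking how to give EDS a flat surface at a known depth. First, rank every recipe on polished cross-sections, since rough faces risk reading high by differing amounts. Second, check that ranking against XRD, because a mixture can reach 1.67 by coincidence.

The student records contact angles and XRD, then cuts each disc perpendicular to its face, mounts it in conductive resin, and polishes with diamond and colloidal silica. After confirming that the outer edge survived, they run three separate line scans from metal to resin at 12 kV. They average the outermost 2 µm, excluding voids and resin and narrowing the window to avoid the titanium-rich inner layer. A 1 µm coating needs about 0.5 µm, with some signal mixing expected. Finally, they divide mean calcium by mean phosphorus atomic percent, report each recipe's mean and spread, and advance fresh discs of the three closest to 1.67.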